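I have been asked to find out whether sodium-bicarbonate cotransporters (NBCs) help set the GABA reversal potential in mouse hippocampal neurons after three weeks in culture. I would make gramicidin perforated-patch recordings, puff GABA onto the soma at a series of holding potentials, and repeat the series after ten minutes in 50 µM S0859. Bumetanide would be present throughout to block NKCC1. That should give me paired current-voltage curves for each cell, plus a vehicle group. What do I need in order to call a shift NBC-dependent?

I need a different tool. A reversal potential is read from GABA-A currents, and 50 µM S0859 blocks those currents in mature hippocampal cultures, starting within 2–4 minutes. By my second series I would be fitting a line through whatever remained. Puffing GABA does not get around this, because the block is postsynaptic.

My vehicle group would only tie the change to the drug, as would a washout. Showing a pH change would not help either, since transport inhibition and receptor block can happen together.

Here is what I will do instead.

First, I will drop the 50 µM arm and use deletion of the NBCe1 isoform. Cultured hippocampal neurons lacking it still respond to the GABA-A agonist isoguvacine, so there will be a current to measure. The mice die young, so I will prepare cultures from embryos and compare them with wild-type littermates.

Second, I will measure the reversal potential in both genotypes under identical conditions. I should be ready for little difference. With NKCC1 blocked, these neurons resemble wild type in reversal potential, as they do in resting pH, although their KCC2 phosphorylation is altered. Other isoforms remain, so a negative result will not exclude NBCs.

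Third, if we want to try a lower dose, I will have to test it, because nobody has established whether the block occurs there. I will add 1 µM tetrodotoxin to stop spiking and record responses to focal 30 µM isoguvacine before and during S0859, in our cultures, at that dose and for the full ten minutes. If the responses fall, that dose cannot answer the question. If they hold, this confound is unlikely.

Finally, I will credit NBCs with a drug-induced shift only if the responses hold and the deletion agrees. Short of that, I will write that S0859 changed the measurement and that loss of GABA-A signalling has not been ruled out. I will start by arranging the embryonic cultures.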